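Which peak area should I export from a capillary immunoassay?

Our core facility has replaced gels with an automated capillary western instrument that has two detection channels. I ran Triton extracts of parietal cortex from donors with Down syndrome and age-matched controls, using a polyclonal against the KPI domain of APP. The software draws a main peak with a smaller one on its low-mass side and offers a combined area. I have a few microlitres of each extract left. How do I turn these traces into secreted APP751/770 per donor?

Leave the combined area alone, because those peaks may not both be secreted APP. On cortex blots, polyclonal anti-KPI can pick up an extra band around 100 kDa that antibodies to the cleaved ends of sAPPα and sAPPβ both miss. It might be immature APP or APLP2, which has its own KPI domain. Separating the proteins in a capillary does not make the antibody more selective.

That observation comes from a single antiserum and little tissue, and apparent masses shift between platforms, so identify your peaks directly.

1. Pool some leftovers and find a dilution at which peak area is proportional to load.
2. Detect anti-KPI in one channel and a cleavage-specific anti-sAPPα from another host species in the other. Give anti-sAPPβ a neighbouring capillary if it shares a host with anti-KPI.
3. Overlay the traces and note which KPI peak coincides with the higher-mass sAPPα peak. The lower-mass sAPPα peak comes from APP695, which has no KPI domain, so lying near it proves nothing.
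4. Integrate only the matching KPI peak, starting at the valley between the two. Keep the window width constant and fit the baseline outside both peaks.
5. Export the smaller peak separately as unidentified. Its share of the combined area shows how much it would have contributed to each donor's value.
6. While still blinded, set a rule for traces with no valley. Normalise to total protein, and recheck the overlap in every co-probed run.

Even this cleaner number is only pooled APP-KPI. Triton dissolves membrane-bound, full-length APP, which can share the peak with sAPPα and sAPPβ. Cleavage removes just 5–10 kDa, and glycosylation also moves the protein. APP751 and APP770 overlap as well.

For the secreted forms you asked about, run each donor with the two cleavage-specific antibodies and integrate the higher-mass peak from each. Claim an increase only if it appears there.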